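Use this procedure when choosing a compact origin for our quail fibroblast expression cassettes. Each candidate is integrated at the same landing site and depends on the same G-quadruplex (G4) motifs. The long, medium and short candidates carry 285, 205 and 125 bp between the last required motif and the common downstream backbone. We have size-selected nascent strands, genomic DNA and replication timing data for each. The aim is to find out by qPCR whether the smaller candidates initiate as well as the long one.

1. Give every candidate an amplicon at the same distance from its G4, even though this takes different primers. A single backbone pair would sit 160 bp nearer the motifs in the short candidate than in the long one. Long nascent strands still form a peak, so that shift could inflate the reading roughly twofold.

2. Calculate the positions. Set zero at the 3′ end of the last required G4 and count downstream along the G-rich strand, where initiation is expected. Place each amplicon midpoint D − L into the backbone, where D is the chosen distance and L is the intervening length. For D = 330 bp, use 45, 125 and 205 bp for long, medium and short, respectively. Stay within about 20 bp. This D is workable but not a known optimum.

3. Confirm that each pair is insert-specific, and calibrate it on genomic DNA from the corresponding line. Otherwise, primer efficiency could pass for origin strength.

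4. Express enrichment relative to a strong endogenous origin in the same preparation, accounting for copy number, because recovery varies. Measure a site about 5 kb away to establish background.

5. Run every pair on every candidate containing its target, in at least two independent clones, and plot enrichment against distance from the G4. Overlapping profiles suggest equal strength. A consistent gap at several matched distances supports a real difference.

6. Inspect the shapes before ranking, because matching assumes that initiation stays anchored to the motifs. If a profile shifts or broadens, do not rank it from one amplicon. Diffuse initiation can give low readings from a working origin.

7. Compare with replication timing, but treat it as an imperfect check, since promoter changes can alter timing while largely preserving nascent strand signal.

8. Report the distance beside each value, and apply no fixed correction. Evidence for the effect's size is sparse, so rely on your own profiles.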